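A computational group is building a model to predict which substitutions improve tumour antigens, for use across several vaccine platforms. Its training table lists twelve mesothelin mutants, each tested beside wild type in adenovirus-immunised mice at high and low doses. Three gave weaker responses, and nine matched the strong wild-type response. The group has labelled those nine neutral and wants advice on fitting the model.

Derive what a label measures before fitting anything. Write the response as R = kN × a/(K + a), with N transduced cells, antigen output a per cell, and constants k and K. A mutant that multiplies output by m gives the ratio m(K + a)/(K + ma).

When a greatly exceeds K, this approaches one. Vector dilution mainly lowers N, which is absent from the ratio. Only when a becomes small does the ratio approach m. This saturation model is conjectural, but it shows how useful substitutions could be labelled neutral.

Relabel the nine as "tied in mouse adenoviral immunisation", then measure them in a weaker format. Start with an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles, tuned to put wild type above background and well below its adenoviral response. Allow more than ten mice per group, because there are nine comparisons. For mutations aimed at antigen-presenting cells, add donor-paired human dendritic cell measurements.

Train on mutant-to-wild-type ratios with their uncertainties, keeping platform and species separate. Reserve "neutral" for mutants whose sensitive comparisons also rule out a useful gain.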